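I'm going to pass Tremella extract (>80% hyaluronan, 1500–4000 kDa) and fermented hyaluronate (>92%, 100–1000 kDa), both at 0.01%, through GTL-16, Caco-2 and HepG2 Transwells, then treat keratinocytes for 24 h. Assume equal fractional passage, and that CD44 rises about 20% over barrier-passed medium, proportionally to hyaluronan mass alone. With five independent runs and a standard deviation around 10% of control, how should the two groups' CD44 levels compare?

At 0.01%, each preparation supplies 100 µg/mL of material. Taking the purity limits as approximate contents gives 80 µg/mL of hyaluronan for the Tremella extract and 92 µg/mL for the fermented product. Equal fractional passage preserves that ratio of 1.15 through all three barriers, whatever the absolute loss. The fermented chains are several times more numerous, but chain number does not enter a response assumed to depend on mass alone, and the assumed proportionality also excludes saturation.

The purity gap could bias the comparison, but it acts only on the induced increment. If the extract raises CD44 by 20%, the fermented product raises it by about 23%, giving 120% and 123% of control. With a standard deviation of 10 points and five runs, each mean has a standard error of about 4.5 points, and their difference has one of about 6.3. A difference would need to reach roughly 15 points to be significant, requiring about 75% more hyaluronan instead of 15% more. Reliably detecting three points would take roughly 175 runs per group. Both purities are also lower limits, so the true gap could be smaller still.

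The extract's stated content deserves a separate check. Tremella polysaccharide sold as plant hyaluronan is normally glucuronoxylomannan, which a uronic acid assay would not distinguish from hyaluronan. The calculation takes the stated content as given, but digestion with a specific hyaluronidase would be needed before attributing a real response to that molecule.

Under the stated assumptions, both groups should sit near 120% of the barrier-passed control and be statistically indistinguishable. The fermented product's expected lead of about three points is well inside the scatter, so the purity difference should not produce a detectable separation. A large, reproducible gap would instead mean that the assumed composition, passage or mass dependence was wrong.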